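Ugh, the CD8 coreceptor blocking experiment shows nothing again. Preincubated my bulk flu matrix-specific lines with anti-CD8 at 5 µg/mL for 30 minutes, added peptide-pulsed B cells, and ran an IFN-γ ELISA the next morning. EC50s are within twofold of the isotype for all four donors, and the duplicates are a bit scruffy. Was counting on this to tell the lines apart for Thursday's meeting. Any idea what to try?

I'd first suspect the antibody clone or dose. Anti-CD8 clones differ greatly: DK25 and SK1 generally block, whereas OKT8 blocks poorly and can enhance responses. Try a known blocker at 1, 10 and 25 µg/mL, azide-free, and leave it in overnight. Include a known CD8-dependent line if you can borrow one.

The result may also be real. If these are HLA-A2 M1 58-66 lines, they often have high avidity and very similar receptors across donors, so all four could be relatively CD8-independent. If the control line is blocked and yours aren't, that is your likely answer.

Scruffy duplicates could also hide a small shift. Use triplicates and threefold dilutions around each EC50, where blocking shows best. Wash the pulsed B cells well, rest the T cells overnight without IL-2, and spin the plate before taking supernatant.

Before Thursday, I'd run one plate comparing antibody doses with isotype at peptide concentrations giving roughly 20%, 50% and 80% of maximum, splitting the donors across extra plates as needed. Five-hour intracellular IFN-γ staining would give you a same-day alternative. If there's no time, present the unblocked EC50s you already have, since they compare the sensitivity of most responding cells, and describe the blocking as showing no detectable shift, pending a positive control.

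The lines may simply be alike, though a bulk line's EC50 can miss a sensitive minority. If they still look the same, extend the unblocked titration about five logs below the EC50 and compare the lowest doses giving twice background, checking that response size or background doesn't explain any difference.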